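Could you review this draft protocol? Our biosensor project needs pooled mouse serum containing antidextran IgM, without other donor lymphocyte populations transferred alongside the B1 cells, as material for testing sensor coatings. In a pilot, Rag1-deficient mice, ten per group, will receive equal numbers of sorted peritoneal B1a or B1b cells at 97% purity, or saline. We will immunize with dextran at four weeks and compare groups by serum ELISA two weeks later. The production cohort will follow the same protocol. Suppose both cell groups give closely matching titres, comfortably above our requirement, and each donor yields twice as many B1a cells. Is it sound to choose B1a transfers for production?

We start at the sorter, where 97% purity leaves up to three cells in a hundred that are something else. In a Rag1-deficient host, those cells have room to expand for four weeks before immunization. B1b cells are well known for responding to polysaccharides, so a small B1b contaminant could supply a disproportionate share of the antibody in the B1a group. Matching titres therefore would not prove that the two subsets respond equally.

But what we collect is serum. If contaminating B1b cells make some of the IgM, it still binds dextran and still ends up in our pool. Production uses the same sort, cell dose and schedule, so that contribution should carry over from the pilot. It would matter if we later tightened the purity or claimed a B1a origin for the antibody, and we plan neither.

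Stray T or B2 cells could also travel with either graft. We read the requirement as meaning that no other population is deliberately cotransferred, since the protocol itself accepts 97% purity. On that reading both arms qualify, and the cells themselves are removed when we prepare serum. Could the signal come from the hosts instead? Rag1-deficient mice make no antibody of their own, and the saline group establishes assay background.

Next we pool the sera. Pooling averages out differences in engraftment, and with ten mice per group and titres comfortably above requirement, ordinary variation is unlikely to leave us short. The two subsets might produce different affinities or fine specificities, but we have specified only antidextran IgM, and nothing given makes the B1b repertoire preferable for testing coatings. Finally, equal cell doses and twice the yield mean that B1a transfers need about half as many donors for the same number of recipients.

Choosing B1a is sound, with little risk to the serum supply, and we should go ahead with production under the same protocol.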